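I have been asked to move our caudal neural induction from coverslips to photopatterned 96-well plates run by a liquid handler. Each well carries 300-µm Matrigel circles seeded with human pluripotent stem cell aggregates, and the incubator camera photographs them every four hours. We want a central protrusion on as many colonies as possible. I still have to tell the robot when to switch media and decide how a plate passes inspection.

Triggering on full circles would be easy, but I would mostly get domes. I will divide cell-covered area by island area and trigger when most islands reach about one half or more while retaining bare matrix. The robot then supplies 10 µM SB431542 and 3 µM CHIR99021 daily for three days. Overgrown plates mean reseeding more lightly. Passing requires confocal side views, since domes usually have SOX2 centers and T edges too. The best coverage is uncertain, so I will try several on my first plate.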